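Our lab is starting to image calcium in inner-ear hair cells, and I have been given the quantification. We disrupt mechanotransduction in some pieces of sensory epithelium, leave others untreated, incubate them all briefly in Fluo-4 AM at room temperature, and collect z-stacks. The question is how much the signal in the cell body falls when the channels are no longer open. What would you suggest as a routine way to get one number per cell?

Place your measurement box in the basal half of every soma. Working in a side view, run it from halfway down to just short of the bottom, and start lower in all groups if bright specks extend that far. Then divide its mean intensity by the average for matched controls.

The top of the cell contains dye that seems to be sequestered in organelles, even after a short incubation like yours. Because this fluorescence persists without transduction, apical or whole-cell measurements understate the fall. Basal cytoplasm does respond, typically losing about half its signal in chick cells.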